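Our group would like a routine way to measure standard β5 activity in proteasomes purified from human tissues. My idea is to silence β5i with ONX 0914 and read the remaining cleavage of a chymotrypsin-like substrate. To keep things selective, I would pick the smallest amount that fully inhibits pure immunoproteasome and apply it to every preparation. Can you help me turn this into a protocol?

Your readout requires every β5i-containing subtype to fall silent, and they do not all do so at the same dose. Purified human β1–β2–β5i particles need more ONX 0914 than either immunoproteasomes or β1i–β2–β5i particles. In tissue preparations, your standard β5 figure could therefore come out too high. Simply flooding the assay is no answer, as high doses inhibit β5 itself.

Build the protocol around three purified references: standard, immunoproteasome and β1–β2–β5i. Measure an inhibition curve for each with your own substrate. Retain your original amount if it stops the third reference. If activity persists, it is worth trying a higher concentration that leaves the standard curve flat, beginning with 1 µM for half an hour at 37°C.

Then combine known amounts of standard and β1–β2–β5i particles and treat the blend. The surviving rate should match that of the standard component measured separately. Recalibrate for any protein substrate you add later.

Report the remainder as standard β5 at a dose that passes this test. If none passes, report it as inhibitor-resistant activity and measure β5i with an activity probe.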